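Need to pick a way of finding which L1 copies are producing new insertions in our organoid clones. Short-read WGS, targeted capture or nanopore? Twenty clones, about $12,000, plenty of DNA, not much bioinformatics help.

I'd use nanopore, because reading whole insertions gives you the internal variants and 3' transductions that identify source copies.

1. Sequence each clone to about 15x, two per PromethION flow cell, and the parental line to 30x. Eleven flow cells plus preparation will be near or above $12,000, so get a quote including alignment.
2. Pilot two clones, aiming for a read N50 around 20 kb.
3. Call insertions with TLDR, subtract parental calls, and confirm candidates by PCR.
4. Match transductions and variants to full-length L1s, including your line's nonreference copies. Some truncated insertions will remain unassignable.

If insertions are rare or quotes too high, screen by capture and use nanopore on positive clones. Short-read WGS is better if you also need point mutations, but mostly traces sources only through transductions.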